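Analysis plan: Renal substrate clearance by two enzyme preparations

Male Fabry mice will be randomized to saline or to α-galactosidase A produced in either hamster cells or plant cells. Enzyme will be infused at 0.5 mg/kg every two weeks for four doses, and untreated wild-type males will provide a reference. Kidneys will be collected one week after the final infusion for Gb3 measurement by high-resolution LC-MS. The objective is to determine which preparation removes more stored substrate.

The primary endpoint will be non-hydroxylated Gb3. Species bearing one or two additional ceramide hydroxyls are expected to persist through treatment and compress differences in the total. For illustration, responsive residues of 4 and 12 units differ threefold, but above a fixed 50 units they read 54 and 62.

1. Acquisition will cover all three classes, with saturated and unsaturated acyl chains from about C16 to C26, as protonated ions over m/z 750–1600 at 2 ppm tolerance.
2. Species and class assignments will be locked using pooled saline and treated extracts before any group comparison.
3. Amounts will be calculated against the internal standard, normalized to protein and summed by class within each mouse.
4. Preparations will be compared by the ratio of geometric means of the primary endpoint, with a 95% confidence interval.
5. Percent remaining, 100 × treated/saline, will be tabulated for every class and the total. Loss of the responsive class alone will not be described as renal clearance.

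Because prior evidence is limited, we will verify that both hydroxylated classes remain near saline values. If both preparations reach wild-type levels on the primary endpoint, ranking will await a lower dose.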